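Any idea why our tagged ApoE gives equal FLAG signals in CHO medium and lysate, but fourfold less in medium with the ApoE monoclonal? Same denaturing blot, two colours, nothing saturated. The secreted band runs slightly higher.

My best bet is that sialylation of the secreted ApoE is weakening the monoclonal's binding. ApoE acquires sialylated O-glycans in the Golgi, in the hinge and C-terminal regions, while much of the lysate pool is immature. That explains the higher band, and glycans survive denaturation. Loading and transfer can't explain it if both colours come from the same band, so FLAG is probably the better guide to amount.

I'd work through it in this order.

1. Look up the monoclonal's clone, epitope and immunogen. WUE-4 can under-read sialylated ApoE, though exactly why is unsettled. For another clone, an epitope near Thr194 or the C-terminal sites around Ser290 (mature numbering) would fit well, especially if it was raised against a peptide or bacterial protein. Do the digest wherever the epitope maps.

2. Digest medium and lysate with broad-specificity sialidase, alongside mock digests. Lyse in 1% Triton X-100, as SDS can inactivate the enzyme. Start with an hour at 37°C in the supplier's buffer, and check that more enzyme or time adds no signal. If the band runs lower and the monoclonal-to-FLAG ratio approaches that of lysate, you have the cause. If not, try sialidase plus O-glycosidase for 2 to 4 hours. O-glycosidase needs the sialic acid removed first, and PNGase F won't help because native ApoE has no N-glycans.

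3. Probe a duplicate blot with an ApoE polyclonal or a monoclonal against a distant epitope. Agreement with FLAG points to your monoclonal even if digestion fails, which can happen because some O-glycans resist these enzymes.

4. If the mismatch remains unexplained, run each primary alone with a dilution series to check for competition, bleed-through or nonlinearity. Check too that the colours overlay exactly, since a cross-reacting band in lysate could inflate the monoclonal signal there.

Clipping that removes the epitope is less likely, because it should make the band run lower. FLAG can itself be masked by tyrosine sulfation during secretion, but that would reduce FLAG in medium, the opposite of your result.

For routine comparisons, use FLAG backed by the second ApoE antibody, or digest everything first. Don't reuse the fourfold gap as a correction factor, since sialylation can change with treatment. Be wary of any ELISA using this monoclonal, as it could underestimate secretion too.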